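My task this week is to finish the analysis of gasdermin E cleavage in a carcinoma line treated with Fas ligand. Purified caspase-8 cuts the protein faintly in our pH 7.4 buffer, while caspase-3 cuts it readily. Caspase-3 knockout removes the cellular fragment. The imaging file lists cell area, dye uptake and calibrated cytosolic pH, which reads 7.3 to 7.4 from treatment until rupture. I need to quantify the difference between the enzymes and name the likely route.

The usual first move is a dose and time series in the existing buffer, and here that is right. It can mislead when cells acidify, because caspase-8 cuts the shared Asp270 site better at pH 6.5 and may then bypass caspase-3. These cells hold at 7.3 to 7.4, so my buffer already represents them.

I'll titrate both enzymes against 2 µM substrate, sample at 0, 30 and 120 minutes, and compare fractions cleaved. I'll report the comparison at pH 7.4 and, given the knockout, name caspase-3 as the route for this treatment.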